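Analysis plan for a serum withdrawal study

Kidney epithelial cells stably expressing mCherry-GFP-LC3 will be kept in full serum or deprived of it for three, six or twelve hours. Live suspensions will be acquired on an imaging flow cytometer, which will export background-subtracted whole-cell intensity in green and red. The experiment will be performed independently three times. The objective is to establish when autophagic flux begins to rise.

GFP loss and mCherry loss will be separate endpoints, representing autolysosome formation and degradation respectively. Whole-cell mCherry can decline nearly in step with GFP early on, so their quotient could make the onset appear late.

Cells expressing mCherry-GFP without LC3 will undergo identical withdrawals. Each endpoint will equal 1 − [(deprived/fed) in reporter cells ÷ (deprived/fed) in control cells], using time-matched medians. Its onset will be the first time it exceeds variation among fed wells. Because early mCherry loss is not consistent between laboratories, we will verify that it occurs and that bafilomycin A1 largely prevents it.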